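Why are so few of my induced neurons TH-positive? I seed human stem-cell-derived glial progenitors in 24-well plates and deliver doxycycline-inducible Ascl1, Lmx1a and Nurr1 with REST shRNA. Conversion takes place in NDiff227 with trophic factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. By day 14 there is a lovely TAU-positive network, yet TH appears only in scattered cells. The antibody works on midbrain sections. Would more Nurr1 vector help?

Cultures like yours arise because becoming a neuron and acquiring dopaminergic features are separable outcomes. Glial progenitors given these factors make TAU-positive cells in a range of media, but TH expression is much more sensitive. NDiff227 supports it poorly, and your cocktail, particularly CHIR99021, also works against it. I would change both before touching the vector dose, as the gain can be around tenfold.

1. Transduce as before. A day later, put 2 µg/mL doxycycline into the glial medium, and keep that concentration to the end.
2. On day 3, switch to Neurobasal with B27.
3. Retain trophic support. Typical, though unoptimized, amounts are 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP.
4. Add no CHIR99021, SB431542, LDN193189, Noggin or valproate. Restricting exposure to the first week or so still costs TH cells.
5. On day 14, record TH cells per well and divide by the TAU count for the dopaminergic fraction. Expect the TAU network itself to look much the same.
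6. Stain for DDC, and measure potassium-evoked dopamine release at about three weeks. Do not count on pacemaker firing even at five weeks.
7. Include GFAP and Ki67 stains. The dividing fraction may roughly double, so extra glial signal need not mean worse neurons.

Replication is limited, and the order of the best media is unsettled. You can check your line by running your old and new bases with the full cocktail, without CHIR99021 and without any cocktail, on separately prepared batches.

Glial progenitors might need less chemical help because they are developmentally nearer to neurons, but that idea is untested. Do not pass this recipe to a colleague converting adult fibroblasts. Those cells do better in 1:1 DMEM/F12:Neurobasal with N2, keeping the whole cocktail except valproate.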